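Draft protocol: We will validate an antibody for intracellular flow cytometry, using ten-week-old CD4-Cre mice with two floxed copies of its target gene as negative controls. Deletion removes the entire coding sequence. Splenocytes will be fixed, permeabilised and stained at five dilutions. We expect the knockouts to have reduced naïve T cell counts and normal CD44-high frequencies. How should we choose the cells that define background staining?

Comments: A truncated protein bearing the epitope is no concern, since deletion leaves no coding sequence. However, this blank is a living population that renews itself. If cells lacking a molecule fare badly, the few that still make it can multiply until the blank is full of positives.

The expected naïve loss suggests this pressure. Cells that Cre missed can expand into the gap and become CD44-high. A good antibody would stain them correctly, and you might reject it as nonspecific or set the threshold far too high.

Treat the surviving CD44-high cells as possibly undeleted until shown otherwise. Neither youth nor normal frequencies exclude this, and both lineages can be affected. Because the antibody is itself under test, use DNA to decide.

1. Sort naïve, CD62L−CD44+ and CD62L+CD44+ cells from both CD4 and CD8 lineages, at the age to be used for staining.
2. Run genomic PCR distinguishing floxed from deleted alleles on all six fractions.
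3. Where both bands appear, measure the retained allele fraction by qPCR as r = 2^(−ΔΔCt), normalising to an unaffected locus and to Cre-negative floxed cells. The fraction of cells with an intact copy lies between r and 2r, capped at 1.
4. Record any undeleted CD44-high population as outgrowth following mutant cell loss. It is not evidence of mutant memory cells.
5. Define background only with a subset whose deletion is confirmed, and compare it with the same subset from controls.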